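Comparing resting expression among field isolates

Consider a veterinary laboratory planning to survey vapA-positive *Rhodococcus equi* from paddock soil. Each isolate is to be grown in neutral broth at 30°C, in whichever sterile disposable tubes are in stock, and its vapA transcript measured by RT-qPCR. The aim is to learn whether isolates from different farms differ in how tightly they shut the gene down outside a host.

Such a survey should begin in glass. In strains ATCC 33701, 103 and 85F, some plastic tubes activate vapA at 30°C, and strongly inducing polypropylene can raise its mRNA some 70-fold. Field isolates may respond similarly, in which case a tube effect would pass for loose regulation.

Grow starters and samples in glass at 30°C, including one of those strains as a reference. Admit a plastic lot only if at least three of its tubes match three glass tubes from the same starter, with 37°C glass confirming induction. Otherwise, rank the isolates from glass cultures alone.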